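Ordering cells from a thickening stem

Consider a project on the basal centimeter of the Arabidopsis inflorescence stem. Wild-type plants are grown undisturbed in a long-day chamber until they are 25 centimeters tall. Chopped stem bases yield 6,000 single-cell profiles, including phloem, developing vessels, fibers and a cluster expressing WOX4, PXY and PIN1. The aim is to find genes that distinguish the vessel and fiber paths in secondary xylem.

Before choosing a root, ask whether the tissue contains rays. In peeled tree stems, which have lost most initials, ray parenchyma can rank highest for cambial markers and be mistaken for the origin. Endpoints must then be identified against microdissected transcriptomes. Arabidopsis grown in this way is rayless, so conventional marker-based rooting is appropriate.

Retain the cambial cluster and its xylem derivatives. Set aside epidermis, cortex, pith and phloem, along with any recognizable primary xylem and primary fibers. Rebuild the neighbor graph and place the root in the WOX4/PXY/PIN1 cluster. Fit paths toward vessels and fibers, then test for genes whose expression differs between the paths after they separate.

Laboratories have had mixed results with these markers, and no rooting rule holds everywhere, so check the fit in the data at hand. Meristem gene sets should be strongest at the root, with ANT detectable nearby, and wall gene sets should climb along both paths. The branch point remains a hypothesis until it is supported by lineage tracing.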